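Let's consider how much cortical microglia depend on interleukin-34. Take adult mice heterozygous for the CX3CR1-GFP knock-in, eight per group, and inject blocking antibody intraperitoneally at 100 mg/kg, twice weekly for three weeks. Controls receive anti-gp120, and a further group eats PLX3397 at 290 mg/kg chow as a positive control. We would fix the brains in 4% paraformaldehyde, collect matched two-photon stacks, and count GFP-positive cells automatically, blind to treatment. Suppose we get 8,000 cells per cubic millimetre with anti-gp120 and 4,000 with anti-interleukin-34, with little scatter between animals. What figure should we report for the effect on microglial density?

The counter detects cell bodies bright enough in GFP to pass segmentation, so the first question is whether microglia could remain present but escape detection. If blockade merely dimmed the reporter, half the cells would have to fall below threshold. CX3CR1-driven GFP is bright and long-lived, and modest changes in expression or shape are unlikely to hide that many in matched stacks. Such an artefact would leave many faint cell bodies, whereas real depletion leaves wider spacing between clearly labelled survivors.

Other CX3CR1-positive cells, including perivascular macrophages and monocytes, also contribute signal. They form a small minority in cortical parenchyma and could shift the estimate by roughly a few percentage points, far short of explaining a halving.

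If interleukin-34 blockade had no effect, both antibody groups should sit near 8,000 cells per cubic millimetre, a plausible cortical density. The observed fall also fits the established role of neuronal interleukin-34 in sustaining cortical microglia through CSF1R.

The figure to report is a 50% reduction in cortical microglial density relative to anti-gp120, from 8,000 to 4,000 cells per cubic millimetre, with a confidence interval calculated across mice. This describes three weeks of this antibody regimen and does not establish that the survivors are independent of interleukin-34.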